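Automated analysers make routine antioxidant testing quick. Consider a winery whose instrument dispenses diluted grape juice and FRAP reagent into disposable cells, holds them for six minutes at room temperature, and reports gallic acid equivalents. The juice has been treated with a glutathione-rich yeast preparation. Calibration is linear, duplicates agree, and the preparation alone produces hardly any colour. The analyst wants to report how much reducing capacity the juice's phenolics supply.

Subtracting the preparation's blank is insufficient on any instrument. Thiols such as glutathione respond weakly alone, yet a twofold molar excess can roughly double a phenol's FRAP signal, and some thiol–phenol pairs approach fivefold. Allowing one or two recycled electrons per thiol tends to undercorrect this bias.

Before dispensing reagent, add 2.5 moles of mercury(II) acetate per mole of thiol, collecting all effluent as highly toxic waste. These figures rest on pure compounds, so confirm that masked juice matches untreated juice. For an additive total that includes glutathione, use the copper-based CUPRAC assay.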